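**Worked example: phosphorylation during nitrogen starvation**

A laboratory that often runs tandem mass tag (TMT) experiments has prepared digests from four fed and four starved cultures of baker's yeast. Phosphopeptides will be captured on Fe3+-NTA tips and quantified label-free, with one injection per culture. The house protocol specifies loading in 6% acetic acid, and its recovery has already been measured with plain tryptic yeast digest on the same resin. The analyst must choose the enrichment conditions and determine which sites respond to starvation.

Before adopting an enrichment protocol, ask whether the peptides will reach the resin in the same chemical form as those used to validate it. This matters when TMT labeling comes first. Tagged phosphopeptides can be lost in the flow-through of Fe3+-NTA or TiO2 under otherwise dependable conditions. On Fe3+-NTA, the remedy is to load in 0.5% acetic acid at roughly pH 3 and determine recovery with tagged material.

These yeast samples are quantified without labels. They match the material on which the house protocol was tested, so the analyst keeps 6% acetic acid and the existing recovery estimate. The work proceeds as follows.

1. Desalt each digest and measure its peptide concentration. Take the customary input mass from every culture.
2. Randomize the processing order so that fed and starved samples are interspersed.
3. Equilibrate eight charged tips with the house loading buffer. Dissolve each sample in that buffer and load it on its own tip.
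4. Wash and elute as the protocol specifies, keeping volumes and contact times uniform. Desalt the eluates.
5. Inject the samples in random order, with a quality-control sample at intervals to reveal instrument drift.
6. Search the spectra with variable phosphorylation of serine, threonine and tyrosine. Filter identifications to a 1% false discovery rate and retain well-localized sites.
7. Extract precursor areas, take base-two logarithms and normalize between runs. Inspect missing values before testing.
8. For each site, subtract the mean fed value from the mean starved value to obtain the log fold change. Test the differences and correct for multiple comparisons.

The chief technical concern in this design is variation among tips and injections, since each culture travels through the workflow alone. Starvation also alters protein abundance, so the analyst should measure a portion of each unenriched digest before interpreting a stronger phosphopeptide signal as a rise in the fraction of protein phosphorylated.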